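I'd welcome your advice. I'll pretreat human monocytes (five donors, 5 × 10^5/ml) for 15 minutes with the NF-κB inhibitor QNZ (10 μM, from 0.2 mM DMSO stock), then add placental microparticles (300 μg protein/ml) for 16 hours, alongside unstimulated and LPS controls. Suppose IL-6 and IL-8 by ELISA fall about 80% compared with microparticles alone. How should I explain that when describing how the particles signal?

Let's write out what goes into the two wells. Getting 10 µM QNZ from a 0.2 mM stock is a twentyfold dilution, so our inhibitor well contains 5% DMSO, about 0.7 M. The microparticles-only well contains none. We are changing two things at once, and nothing in the comparison cancels the solvent.

Is that enough to explain an 80% fall? Monocyte experiments usually keep DMSO near 0.1%. At roughly 1 to 2% it can already suppress inflammatory cytokines, and 5% for 16 hours is likely to injure or kill a substantial share of the cells. It could readily account for the whole effect. Our unstimulated and LPS wells only establish baseline and responsiveness, and if the same QNZ solution blocked LPS too, we would have the same ambiguity.

Could we just add a 5% DMSO control? It would expose the problem, but we would then be measuring drug action in damaged cells with little response left, so we couldn't simply subtract the solvent effect.

We should also consider the drug dose. QNZ is active at nanomolar concentrations and affects NF-κB indirectly, with actions on calcium entry and mitochondrial complex I. Even with the solvent fixed, suppression at 10 µM would need independent support.

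So we shouldn't describe this result as showing that the particles signal through NF-κB. Solvent suppression and toxicity are the likeliest explanation for much of it, even if the pathway is involved. We should make a 10 mM stock, giving 0.1% DMSO, match that in every well, titrate QNZ downwards and measure viability at 16 hours. If suppression persists in healthy cells, and the particles cause IκBα loss or p65 nuclear entry that QNZ prevents, we can say NF-κB contributes to their induction of IL-6 and IL-8.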